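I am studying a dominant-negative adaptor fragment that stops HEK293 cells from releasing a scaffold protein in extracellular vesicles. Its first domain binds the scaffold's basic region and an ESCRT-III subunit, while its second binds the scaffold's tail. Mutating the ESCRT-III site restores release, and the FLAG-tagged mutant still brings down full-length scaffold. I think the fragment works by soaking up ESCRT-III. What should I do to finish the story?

First find out whether your mutant still binds scaffold lacking its tail. The mutation lies in the domain that holds the basic region, and the tail contact could carry your pull-down even if that hold were gone.

1. Compare wild-type and mutant fragments against full-length, tailless and basic-region-deleted scaffold, checking inputs and wild-type binding. Use your release-assay constructs, because an isolated domain may tolerate the mutation differently.
2. Disable the fragment's tail-binding site. Continued inhibition would make that contact dispensable, but would not prove sequestration, since the other contact remains.
3. Measure binding and inhibition across fragment truncations. One that inhibits without binding ESCRT-III argues against simple titration, though the longer fragment could still use it.
4. Ask whether deleting the basic region makes release insensitive, in a matched background with measurable baseline release. Check an unrelated ESCRT-dependent cargo for general disruption.

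Credit ESCRT-III only if both scaffold contacts survive separately. If one fails, report that the mutation disrupted two interactions and that either or both may be needed for inhibition.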